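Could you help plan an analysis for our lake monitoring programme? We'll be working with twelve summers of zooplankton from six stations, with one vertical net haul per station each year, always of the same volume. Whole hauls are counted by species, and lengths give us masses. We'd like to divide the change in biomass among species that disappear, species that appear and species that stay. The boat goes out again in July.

Divide each haul's individuals randomly into halves. Partition one against the other for your zero-year point, then compare years using those same halves. Missed species otherwise pass for losses, while subtracting a between-year shuffle with fixed totals removes real decline.

Whether halves match replicate net hauls is unestablished, so take duplicates at several stations in July. Pool each pair and split it repeatedly. Use true replicates if their losses and gains are consistently larger than the splits', and adopt halves if they lie within that range.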